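# Comparing eyeblink timing when groups learn unequally

In delay eyeblink conditioning, it is usual to count every movement above about 0.1 of full closure within a latency window as a conditioned response, then analyze timing and amplitude separately. However, a threshold this low also admits small, random eyelid movements that lack learned timing, although the evidence for this is anecdotal.

Detected responses have no preferred onset or peak time early in training, and they become clearly timed by the end. Weak learning also need not mean shifted timing. Mice lacking SK2 channels in Purkinje cells make fewer and smaller responses than controls, with no detectable difference in average amplitude-adjusted onset or peak latency. Both patterns hold in head-fixed mice with a light cue, a 250 ms interval and magnetic eyelid recording. Whether they extend to other preparations isn't established.

One plausible guess is that random movements form a larger share of a poor learner's detections and so mimic a timing deficit, but small movements could instead be immature learned responses, in which case adjusting for amplitude could hide a real deficit.

The following steps use existing recordings and are informative either way. Start with the plot and the adjustment, which are both workable, though not known to beat the alternatives.

1. Plot amplitude against latency for each group. The plot is doing its job if you can see whether the groups differ in size, in timing at the same size, or in both.
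2. Fit onset and peak latency with and without each trial's amplitude as a covariate. The adjustment is working if its answer matches what you see among large responses of similar size in both groups.
3. Run the same detector on stimulus-free stretches, keeping the threshold, window length and any preceding stability requirement unchanged. Avoid pre-cue baselines already screened for stillness, which would undercount random movements. Compare this rate with the detection rate on cued trials to estimate each group's share of false detections.
4. If false detections are common, first try refitting with a stricter threshold. Its benefit isn't established, so confirm that it removes stimulus-free detections while leaving enough responses from poor learners to compare.

If the adjusted and unadjusted fits agree, the choice matters little and the usual analysis stands. If they disagree but false detections are rare, keep the unadjusted result. If false detections are more prominent in poor learners and adjustment shrinks the timing gap, lead with the adjusted result and report the unadjusted one beside it.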